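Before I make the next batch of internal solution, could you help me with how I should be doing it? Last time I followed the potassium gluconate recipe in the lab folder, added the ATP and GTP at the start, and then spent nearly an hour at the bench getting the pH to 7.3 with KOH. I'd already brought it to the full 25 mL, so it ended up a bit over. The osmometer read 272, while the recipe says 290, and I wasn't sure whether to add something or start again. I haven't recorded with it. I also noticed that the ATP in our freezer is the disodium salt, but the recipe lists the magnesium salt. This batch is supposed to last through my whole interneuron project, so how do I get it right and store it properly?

Start again, since the batch is probably overdiluted, short of magnesium, and may have lost some ATP and GTP on the bench.

Ideally, buy Mg-ATP. Disodium ATP also works with equimolar MgCl2, but at 4 mM this adds 8 mM each of sodium and chloride, shifting the chloride reversal potential. Choose one version for the whole project.

- Dissolve everything except the nucleotides in about 20 mL of water, and bring the pH near 7.3 with 1 M KOH. Any EGTA dissolves as the pH rises.
- Chill on ice, add ATP and GTP, and promptly readjust, as ATP is acidic. Finish with 0.1 M KOH. HEPES reads higher when cold, so check for 7.3 on a small sample at room temperature.
- Top up to about 24 mL, measure on a freshly calibrated osmometer, and add water gradually to reach 290. If it's slightly low at full volume, sucrose adds about 1 mOsm per mM. If it's far off, recheck your weights and hydrate forms.
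- Filter at 0.22 µm and freeze 0.5 mL aliquots at −80°C. Thaw one daily, mix well, keep it on ice and discard leftovers.

Allow a few months at −80°C, or about one at −20°C. For a longer project, make matching batches and spread your experimental groups across them. Try each on a few cells first.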